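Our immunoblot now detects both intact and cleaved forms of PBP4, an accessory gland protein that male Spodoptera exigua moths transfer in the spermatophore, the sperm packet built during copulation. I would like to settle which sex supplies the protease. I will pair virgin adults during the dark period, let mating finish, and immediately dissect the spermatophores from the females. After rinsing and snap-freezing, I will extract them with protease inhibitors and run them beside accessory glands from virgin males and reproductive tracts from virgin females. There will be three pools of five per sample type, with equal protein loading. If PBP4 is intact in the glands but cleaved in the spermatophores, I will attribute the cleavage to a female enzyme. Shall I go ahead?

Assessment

Cleavage during handling is the first thing that could mislead you, but immediate dissection, snap-freezing and protease inhibitors make it unlikely. Female tissue stuck to the spermatophore is also a small concern, since you rinse it and the virgin female lane will expose cross-reacting bands. Three pools of five should be enough for a clear shift from intact to cleaved protein.

That leaves the question of what happens to PBP4 between your two samples. Attributing the change to the female requires the accessory gland to represent everything the male contributes. In a moth, it does not. The spermatophore is assembled from secretions of several regions of the male tract, including the ejaculatory duct, together with sperm and seminal vesicle fluid. These are stored apart and meet during copulation. In the silkworm, the male's ejaculatory duct supplies a serine protease, initiatorin, that acts inside the spermatophore, so a male source is a realistic possibility in your species.

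If PBP4 meets such an enzyme only on ejaculation, it will be intact in virgin glands and cleaved in the spermatophore. If a female enzyme cuts it, you will see exactly the same pattern. Dissecting promptly does not separate the two, because the male secretions have already been mixing throughout mating. Nor does the female lane help, as it tests for PBP4 and says nothing about protease activity.

I am confident that this comparison can show when cleavage occurs but cannot identify the sex responsible, so add a mixing experiment before making that attribution. Incubate accessory gland extract without inhibitors alone, with extract of the remaining male tract, with virgin female tract extract, and with both, looking for the fragment size seen in spermatophores. Cleavage in male-only material would show that he can supply the enzyme. Cleavage only when female material is present would support a female contribution, and you should credit her with the protease itself only if her extract also cuts PBP4 after male enzymes have been inactivated.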